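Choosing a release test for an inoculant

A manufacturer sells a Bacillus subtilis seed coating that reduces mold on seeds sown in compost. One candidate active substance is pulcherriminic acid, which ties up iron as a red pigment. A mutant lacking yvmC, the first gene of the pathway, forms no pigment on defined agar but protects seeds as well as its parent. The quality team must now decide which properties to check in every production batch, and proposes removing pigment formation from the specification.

The proposal assumes that the mutant makes no pulcherriminic acid in compost, which has not been shown. YvmC makes the stable intermediate cyclodileucine, and CypX oxidizes it. If compost or its inhabitants supply that intermediate, the mutant may finish the job. Dropping the test could then let ineffective batches through.

Before changing the specification, delete cypX in frame in the production strain. Compare parent, yvmC mutant and cypX mutant on seeds in compost. Also culture all three with and without a noninhibitory dose of cyclodileucine, measuring product and mold inhibition alongside solvent and intermediate-only controls.

If only the cypX deletion weakens protection, and feeding restores production in the yvmC mutant but not the cypX mutant, outside precursor is the likely explanation. Keep a test that covers CypX activity. If neither deletion weakens protection, removing the test is reasonable for that compost.

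Confirm any loss by complementation and seed colonization counts. Because precursor supply is only a possibility here, assay the compost for intermediate and product. Meanwhile, retain the specification.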